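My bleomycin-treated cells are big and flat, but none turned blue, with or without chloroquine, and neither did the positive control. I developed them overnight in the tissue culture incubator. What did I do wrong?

The tissue culture incubator is the first thing to change, because CO2 shifts the pH and this stain needs to stay at 6.0. However, CO2 acidifies, which tends to add background blue, so completely blank wells make me suspect the staining mix too. With the positive control negative, this run says nothing about bleomycin or chloroquine.

1. Make fresh mix and check that its final pH is 5.9 to 6.1, since too high a pH kills the signal. Use 40 mM citrate/phosphate, 150 mM NaCl, 2 mM MgCl2, and 5 mM each of potassium ferrocyanide and ferricyanide.
2. Add X-gal to 1 mg/mL just before use, from a fresh 20 mg/mL stock in DMF, as old stock can fail.
3. Fix for only 3 to 5 minutes in 2% formaldehyde with 0.2% glutaraldehyde, then rinse in PBS. Overfixing destroys the enzyme.
4. Seal the plate with Parafilm and develop in the dark for 12 to 16 hours at 37°C without CO2. A bacterial incubator is fine.

Test spare positive control wells first, at both pH 6.0 and pH 4.0, where nearly all cells should stain. Blue only at 4.0 points to your pH 6.0 buffer or a weak control, while no blue at either points to X-gal or fixation.

If your original plate hasn't dried out, rinse and restain it. That often works, though I'd use a fresh plate for quantification.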